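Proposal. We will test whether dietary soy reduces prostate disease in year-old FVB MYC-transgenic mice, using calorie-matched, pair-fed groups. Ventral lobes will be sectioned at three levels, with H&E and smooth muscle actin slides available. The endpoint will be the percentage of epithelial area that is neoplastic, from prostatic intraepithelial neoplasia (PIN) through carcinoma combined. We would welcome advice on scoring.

Review. Unequal energy intake is the usual complaint about diet experiments, but pair-feeding covers it. I also considered whether an intermediate change could be mistaken for the final stage, which inflates the most advanced category. That happens in this model: cribriform lesions lose muscle while retaining basal cells, so definite invasion requires infiltration and complete loss of keratin 5 or p63. Their microinvasive offshoots also look less atypical than PIN.

Such misgrading matters only if the stages are counted apart. Your endpoint adds them together, so a cribriform lesion contributes the same area whether it is called in situ or invasive. Routine H&E will do. Outline all neoplastic epithelium on coded slides, by architecture and cytology, and divide by total epithelial area for each mouse.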